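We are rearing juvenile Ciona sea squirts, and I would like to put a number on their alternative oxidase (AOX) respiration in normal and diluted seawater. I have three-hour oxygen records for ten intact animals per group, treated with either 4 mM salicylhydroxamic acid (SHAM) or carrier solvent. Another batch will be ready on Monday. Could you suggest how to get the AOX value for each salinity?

Split Monday's batch into carrier, SHAM, cyanide and cyanide plus SHAM at each salinity, keeping solvent, pH and timing identical. Subtract the combined-treatment rate from the cyanide rate and call this apparent AOX capacity, since it does not measure everyday use.

Your existing comparison cannot give a trustworthy AOX share. Either drug by itself can drive an unstressed animal's oxygen consumption to around double or more, while stress can abolish or flip that response. Published experience is mixed, so see whether Ciona does this by comparing each drug with its carrier control.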